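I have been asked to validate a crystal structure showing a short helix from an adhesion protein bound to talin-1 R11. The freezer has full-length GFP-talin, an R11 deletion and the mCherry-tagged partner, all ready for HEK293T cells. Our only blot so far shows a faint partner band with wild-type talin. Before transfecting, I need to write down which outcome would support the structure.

Most people would run the deletion beside wild-type and look for the band to vanish. That assumes the rest of talin stays equally accessible. But talin folds up through contacts involving R9 and R12, and R11 sits right beside the latter. My faint band may come from mostly closed protein, with similar bundles hidden inside.

Below saturation, recovery roughly tracks accessible fraction over dissociation constant, summed across sites. I would be dropping one term while possibly raising several. I will therefore predict more partner with the deletion, and I would expect that a destabilising point mutant could also gain.

Support for the structure has to come from elsewhere. I will pull down with isolated R11, other candidate bundles and a predicted non-binder. I will also delete the partner's helix, which should abolish binding everywhere, including any gain. The full-length comparison gets three independent runs, normalised to captured talin, with GFP alone as background.

If the deletion gains and other bundles bind, I will report additional sites alongside R11. I cannot claim opening until I have tried an independent activating mutation with and without the deletion.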